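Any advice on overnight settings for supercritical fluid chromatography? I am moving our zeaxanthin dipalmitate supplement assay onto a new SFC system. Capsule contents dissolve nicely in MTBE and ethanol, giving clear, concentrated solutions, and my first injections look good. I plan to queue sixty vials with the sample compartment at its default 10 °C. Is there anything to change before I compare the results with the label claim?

Yes, set the compartment to 20 °C and use 0.1–0.2% butylated hydroxytoluene against oxidation. Chilled zeaxanthin dipalmitate can lose roughly half its signal within six hours, even with MTBE present, so good capsules could fail. It probably crystallizes while waiting in the vial, and switching to SFC does nothing about that.

The rate for your formulation is unknown. Inject your strongest solution hourly from loading for the length of the queue, fit area against hours, and check that 100 × slope / intercept, the percent change per hour, is close to zero.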